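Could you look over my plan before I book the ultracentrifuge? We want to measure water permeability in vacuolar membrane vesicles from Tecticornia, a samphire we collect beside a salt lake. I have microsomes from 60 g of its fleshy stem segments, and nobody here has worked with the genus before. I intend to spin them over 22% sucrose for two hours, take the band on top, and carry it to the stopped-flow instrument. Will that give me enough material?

What catches my eye is that your plant is a succulent relative of Salicornia. In S. bigelovii shoots, tonoplast bands at around 1.11–1.13 g/mL, equivalent to 26–31% (w/w) sucrose. Your cushion is only 1.09 g/mL, so similar vesicles would mostly pass through it. That estimate may not transfer to Tecticornia, which is why you should book an overnight run first.

Put a portion on a continuous 20–45% gradient and give it 14 hours at 100,000 × g and 4°C. Draw off a dozen equal fractions and check each with a refractometer. Blot them all for V-ATPase, P-type H⁺-ATPase and PsbA, plus endoplasmic reticulum and mitochondrial markers. Look at where the bulk of the V-ATPase goes, since a clean top band could hold hardly any of it.

For your working preparation, set one step just below that density and another just above, then harvest the boundary. Leave out carbonate and urea, because you need closed vesicles. Before the stopped-flow session, check for bafilomycin-sensitive fluorescence quenching that ammonium reverses.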